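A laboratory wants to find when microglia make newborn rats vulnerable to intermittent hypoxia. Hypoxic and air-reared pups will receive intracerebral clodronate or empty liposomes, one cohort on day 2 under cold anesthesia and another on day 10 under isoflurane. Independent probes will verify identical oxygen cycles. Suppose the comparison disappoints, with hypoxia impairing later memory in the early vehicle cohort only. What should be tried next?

Uneven exposure is the natural suspect, but the probes cover that. Notice instead that the effect varies with how the controls were treated. A control that acts on the responding tissue can become an ingredient of the injury.

Empty liposomes seem to alter microglia on day 2, but not detectably on day 10. The early deficit might thus need both hypoxia and injection, and its prevention by clodronate could be mistaken for a sensitive period. This is conjecture, since cohort and anesthetic also differ.

Repeat both ages concurrently, matching anesthesia where possible, with uninjected, saline, empty liposome and clodronate groups in both atmospheres. About 24 hours after saline or empty liposomes, compare the percentage of unbranched microglia in additional pups, counting a shift either way. Attribute the memory deficit to hypoxia alone only if it also appears, at similar size, in saline and uninjected animals.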